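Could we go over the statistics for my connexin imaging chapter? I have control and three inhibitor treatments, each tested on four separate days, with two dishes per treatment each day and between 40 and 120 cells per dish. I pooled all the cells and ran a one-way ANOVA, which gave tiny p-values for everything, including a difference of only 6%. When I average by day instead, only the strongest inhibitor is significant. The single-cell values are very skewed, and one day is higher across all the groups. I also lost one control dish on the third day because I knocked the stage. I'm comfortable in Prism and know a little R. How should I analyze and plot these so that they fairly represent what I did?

Analyze this as four independent experiments, with day as a blocking factor. Cells sharing a dish aren't independent, so pooling them produced misleadingly tiny p-values. Averaging by day was right, but if you then ran an ordinary ANOVA, the high day counted as noise and may have hidden real effects.

I'd log-transform the cell values, average within each dish, then average the dishes for each treatment and day. Logs tame the skew and make the comparisons proportional. If you have zeros or negative values, take dish medians instead, and log those if they're all positive. For day three, just use the remaining control dish and report that the other was lost when the stage was knocked.

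In Prism, enter four rows for days and four columns for treatments. Run a repeated-measures one-way ANOVA, matched by row, with Dunnett's comparisons against control. With only four days, I'd assume sphericity unless the treatment differences vary very unevenly. Back-transform the differences and confidence intervals to report each effect as a percentage of control. Avoid testing data normalized so every control equals 100%, since that leaves the control with no variance.

If you want to retain the individual cells, the R equivalent is lmer(log(response) ~ treatment + day + (1|day:treatment) + (1|dish)), using lmerTest and then emmeans. Make day a factor and give every dish a unique ID. It handles the unequal numbers neatly and should give a similar answer, so choose one approach before comparing p-values.

Show the data as a SuperPlot, with faint individual cells on a log axis and large symbols for the day means, colored by day and joined across treatments. State in the legend that n = 4 days, with 31 dishes and 40 to 120 cells per dish. If only the strongest inhibitor remains significant, that's a fair result, and the intervals will show how large an effect the others could still have.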